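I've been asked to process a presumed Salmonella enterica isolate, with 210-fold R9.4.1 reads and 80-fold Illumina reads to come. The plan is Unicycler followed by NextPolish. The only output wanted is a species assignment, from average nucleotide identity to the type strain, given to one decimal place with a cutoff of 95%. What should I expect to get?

This has short reads correcting a draft built mainly from short reads, and a method seldom catches what it missed the first time. For the most accurate sequence I'd put medaka ahead of NextPolish. It briefly creates thousands of errors, but the final count drops from several dozen to about six, probably because long reads mend repeats.

For that to matter, though, thirty or so bases would have to be able to move the answer. Thirty in 4.8 million is about 0.0006 percentage points, and I'm reporting to the nearest 0.1. The errors may well be there, but they can't change the species.

If the isolate is what we think, I expect an identity above the cutoff. I'll run Unicycler and NextPolish as planned, and report the figure.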